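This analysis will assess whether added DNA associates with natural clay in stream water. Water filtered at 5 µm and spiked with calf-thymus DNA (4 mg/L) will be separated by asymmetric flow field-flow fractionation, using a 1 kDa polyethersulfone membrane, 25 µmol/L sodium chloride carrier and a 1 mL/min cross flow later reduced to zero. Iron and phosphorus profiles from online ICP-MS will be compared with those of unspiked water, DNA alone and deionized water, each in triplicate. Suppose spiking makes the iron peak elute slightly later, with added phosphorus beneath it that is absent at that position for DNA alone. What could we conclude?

In flow field-flow fractionation, the cross flow pushes material towards the membrane, and diffusion carries it back into faster streamlines. Smaller colloids therefore elute first, and larger ones later. ICP-MS then identifies the elements in each fraction, with iron tracing mineral colloids and added phosphorus tracing DNA. The spike supplies roughly 0.4 mg/L of phosphorus, and small species such as free phosphate are largely lost through the membrane.

Two materials can elute together without being bound, so overlap alone would be weak evidence. Here, however, DNA alone gives no phosphorus at that position, unspiked water defines the natural phosphorus background, and the iron peak itself moves. Independent elution of unchanged DNA and mineral would not produce this combination.

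Retention also depends on charge, particularly in a carrier as dilute as 25 µmol/L sodium chloride, so we should consider whether DNA could shift the iron peak just by coating the membrane. A more negative membrane would repel negatively charged colloids into faster flow and make them elute earlier. That is opposite to the supposed shift, and it would not readily explain the added phosphorus travelling with the iron.

We will subtract the deionized water blank, compare iron peak times across the triplicates, and integrate the phosphorus excess over unspiked water within the iron peak. The delay must exceed run-to-run variation to count as a shift.

If it does, we will conclude that some of the added DNA associates with the stream's iron-bearing colloids, consistent with binding to clay and its accompanying iron oxides, and remains attached during separation. The later elution is consistent with a modest increase in hydrodynamic size through a DNA coating or limited bridging between particles. Because loosely held DNA can detach in the dilute carrier, the co-eluting phosphorus will represent the portion that stays bound through fractionation.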